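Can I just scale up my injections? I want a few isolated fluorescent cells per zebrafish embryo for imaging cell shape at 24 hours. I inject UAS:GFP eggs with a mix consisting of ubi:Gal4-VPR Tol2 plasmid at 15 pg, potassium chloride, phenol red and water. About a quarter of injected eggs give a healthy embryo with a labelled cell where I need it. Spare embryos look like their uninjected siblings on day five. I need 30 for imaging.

**Best answer:** Yes, scale up. Divide the number needed by the usable fraction: 30/0.25 gives 120 eggs, so about 150 allows a reasonable margin.

Ubiquitous Gal4-VPR becomes a serious problem when Tol2 transposase is supplied and expression is broad and sustained. Then 15 pg kills essentially everything by day five, extra injections are futile, and you would change the promoter or move to the much better tolerated QF-VPR.

Your mix contains no transposase. Tol2 arms do not transpose on their own, and the plasmid appears harmless under those conditions, probably because expression stays brief and sparse. That suits your need for isolated cells, and your healthy day-five larvae are consistent with it. A yield of one quarter is unsurprising when mosaic labelling has to land in a particular place.

Keep your driver and dose. Spread the injections over a few clutches, sort for normal shape and well-placed cells shortly before imaging, and keep uninjected siblings as your routine check on egg quality.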